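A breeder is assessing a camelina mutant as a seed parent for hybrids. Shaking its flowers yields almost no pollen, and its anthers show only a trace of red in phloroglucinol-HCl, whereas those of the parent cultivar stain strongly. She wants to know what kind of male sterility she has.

Only pollen that left the anther was measured. Roughly, grains shed = grains formed × fraction surviving × fraction released, so abortion and failed opening can give identical counts. Redness cannot supply the last term: it depends chiefly on coniferaldehyde residues and can disappear while lignin autofluorescence and opening persist. Restoring the gene would not isolate a term either. Each must therefore be observed. Alongside the parent, section anthers from bud to open flower and Alexander-stain intact ones. Pollen held behind closed or late-opening walls implicates release, whereas collapsed grains in normally opening anthers implicate survival.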